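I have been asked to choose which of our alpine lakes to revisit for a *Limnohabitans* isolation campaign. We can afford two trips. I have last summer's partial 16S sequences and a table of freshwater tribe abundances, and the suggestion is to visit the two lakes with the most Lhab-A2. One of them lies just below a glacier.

My ranking is only useful if Lhab-A2 means the organism we want. That tribe seems to combine LimD, a *Limnohabitans* lineage known from environmental sequences, with relatives of *Polaromonas*. We could hike up for the wrong genus. The glacier makes me wary, but both lineages occur in mountain lakes, so it settles nothing.

Rerunning the placement would reuse the curated alignment, where a few misaligned bases can regroup close genera. I need to redo the references too. I'll take sequences from across the tribe, add long sequences from cultures of every adjacent genus, including *Polaromonas*, *Rhodoferax* and *Curvibacter* alongside *Limnohabitans*, and give MAFFT the whole set, ungapped, with our reads.

Then I'll compare likelihood and Bayesian trees from the old and new alignments, both untrimmed and cut to our region. A read earns a place in my totals if it stays supported within *Limnohabitans* at both lengths after realignment. Where covered, the R-BT065 and Rho-BAL47 targets should both be present in LimD. I'll rank the lakes on those totals and show the unresolved reads separately.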